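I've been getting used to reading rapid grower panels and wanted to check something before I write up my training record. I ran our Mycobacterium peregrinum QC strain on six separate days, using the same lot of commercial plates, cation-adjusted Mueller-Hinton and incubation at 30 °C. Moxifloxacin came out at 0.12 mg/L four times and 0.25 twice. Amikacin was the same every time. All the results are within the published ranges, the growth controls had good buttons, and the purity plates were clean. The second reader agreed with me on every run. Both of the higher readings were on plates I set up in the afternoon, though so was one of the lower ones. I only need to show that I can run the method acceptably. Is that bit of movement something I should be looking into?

No, that is normal variation and there is nothing to investigate. Broth microdilution is generally reproducible to within one doubling dilution either side of the mode, and your moxifloxacin results cover just two adjacent dilutions. If the true endpoint lies near 0.12 mg/L, tiny differences in inoculum or growth will tip it into the next well on some days. Amikacin probably just sits further from the boundary between two wells.

I wouldn't read anything into the afternoon setups either. With only six runs, that pattern could easily arise by chance, and you also had a lower reading from an afternoon plate.

For the training record, I would include:

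- The strain identifier, plate and broth lots, run dates, and incubation temperature and duration.
- The individual MICs alongside the acceptable ranges, with the source and edition of those ranges.
- The growth control and purity results, plus any inoculum counts your procedure requires.
- The second reader's agreement and sign-off.

Your summary could read: "Six independent runs of the M. peregrinum QC strain were performed on separate days. All MICs were within the published QC ranges. Moxifloxacin MICs were 0.12 mg/L in four runs and 0.25 mg/L in two, and amikacin MICs were identical throughout. Growth and purity controls were satisfactory, and a second reader agreed with all readings."

Once you are testing routinely, the things that merit a look are an out-of-range result, a failed control or a sustained shift, particularly after a lot change. Unless your local procedure specifies more runs, you have shown that you can run the method acceptably and can write it up as it stands.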